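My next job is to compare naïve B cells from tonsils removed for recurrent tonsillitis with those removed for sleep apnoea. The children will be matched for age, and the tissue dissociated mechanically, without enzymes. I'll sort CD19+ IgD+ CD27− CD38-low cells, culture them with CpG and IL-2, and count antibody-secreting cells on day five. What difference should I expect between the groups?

People usually fear that digestion will strip surface antigens, but we won't be using enzymes.

I notice, though, that my starting population is defined largely by a marker it lacks, and comes from donors with different histories. A negative definition admits every other cell type that happens to lack the marker. When those extra cells respond strongly, their abundance can decide the outcome of an assay.

Here they would be IgD+ memory cells with little CD27. Memory cells respond to CpG more readily than naïve cells do, so whichever group contributes more should yield more secreting cells. If that's the tonsillitis group, I could conclude that infection primes naïve cells when they haven't changed at all.

I can't put a size on this for tonsil. In blood, computational gating of sequencing-based protein data can leave roughly 30% memory cells in the naïve gate, and the share shifts with disease. Yet limited evidence puts fluorescence-sorted cells from healthy adults near 95% unmutated. The gap is unexplained, and labs disagree.

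So I'll make no prediction about naïve cells until I know what goes into the wells, which a post-sort rerun of the same markers can't tell me. Before culture, I'll reserve cells from every child for receptor sequencing. I'll count mutations in each sequence, because isotype misses unswitched memory, and one or two changes alone don't establish it. Extra CD20, CD21 and CD24 gates can wait for demonstrated contamination: they sacrifice yield, have been tried only computationally, and leave the link with disease intact. If the groups differ in memory content, I'll test whether the secretion difference survives adjustment for it.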